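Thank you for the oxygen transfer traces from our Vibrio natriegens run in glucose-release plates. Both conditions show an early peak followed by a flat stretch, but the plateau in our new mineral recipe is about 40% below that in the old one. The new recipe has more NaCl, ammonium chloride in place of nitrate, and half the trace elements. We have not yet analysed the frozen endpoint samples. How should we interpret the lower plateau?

The lower plateau most likely means slower glucose release, since after the early peak, oxygen uptake follows the feed. If these are standard FeedPlates, suspect the ammonium chloride first. Ammonium above about 20 mM roughly halves their measurable glucose delivery, whereas nitrate doesn't. Extra NaCl also reduces the osmotic water uptake that drives release. Check the plate type, as one high-release formulation is almost unaffected by either change. Replacing nitrate can also shift pH and oxygen demand, so this doesn't yet show that the recipe is worse.

Assay the frozen samples for glucose and acetate, and check their pH. If both compounds are near zero, reduced supply fits. If either has accumulated, suspect acidification from ammonium uptake or, less likely, trace element shortage, and test stronger buffer and full trace elements separately.

To confirm, measure release in cell-free wells of both recipes at three or four time points. If it is also about 40% lower, compare yields per glucose delivered, or calibrate a high-release plate and run both recipes in it. Using less salt alone is unlikely to restore the feed.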